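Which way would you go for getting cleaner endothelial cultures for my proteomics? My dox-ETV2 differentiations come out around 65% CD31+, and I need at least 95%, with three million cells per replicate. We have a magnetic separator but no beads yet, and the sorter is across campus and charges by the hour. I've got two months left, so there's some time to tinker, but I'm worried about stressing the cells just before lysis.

I'd first try changing the induction medium and density, which may get you to 95% without sorting. If you induce with dox alone, seed 1, 2 and 3 million cells per six-well well. Next day, near confluence, rinse and give plain DMEM/F12 with 1 µg/mL dox, daily for three days. Avoid insulin, which lowers purity and is in Advanced DMEM/F12, mTeSR, ITS and standard B-27. Cell numbers fall, so plate extra and expand afterward. Clones vary, and this may not suit protocols with a mesoderm step or growth factors, so run your current conditions alongside.

Buy CD31 beads too. If you're still short, enrich magnetically and let the cells recover for three or four days before lysis. Going from 65% to 95% is realistic, and the recovery takes care of most of the handling stress.

- Start with about 10 million cells per replicate. That gives 6.5 million positives, enough to lose half and still meet your target.
- Dissociate briefly with Accutase or TrypLE and strain through 40 µm mesh, because clumps carry negative cells along.
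- Buy beads that match your separator. Small column beads are preferable, typically used at 20 µL per 10 million cells for 15 minutes at 4°C, in PBS with 0.5% BSA and 2 mM EDTA.
- Check purity by flow, ideally with CD144 since the beads can mask CD31. Use a second column if you're below about 97%.
- Replate on fibronectin at 30,000 to 40,000 cells per cm² in endothelial medium with VEGF. Recheck a sister well on lysis day, because contaminants can regrow.
- Harvest at matched confluence, washing three times with PBS to remove serum proteins and lysing directly on the plate.

While the beads ship, also try dox at 0.5, 1 and 2 µg/mL. If your cassette is selectable, reselecting the iPSCs may remove cells that have silenced it. Give the tinkering two weeks at most, and fix the protocol before collecting replicates.

The sorter is the better choice if two columns still leave you short, or if CD31 is a dim smear. Use a 100 µm nozzle at low pressure, collect into medium, and allow the same recovery. If your experiment requires lysis on a particular differentiation day, enrich quickly in the cold and lyse immediately, treating every sample identically.

Run one full pilot through to a protein assay, and ask your facility how much they need. Many want only 20 to 50 µg, which could cut your cell requirement considerably.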